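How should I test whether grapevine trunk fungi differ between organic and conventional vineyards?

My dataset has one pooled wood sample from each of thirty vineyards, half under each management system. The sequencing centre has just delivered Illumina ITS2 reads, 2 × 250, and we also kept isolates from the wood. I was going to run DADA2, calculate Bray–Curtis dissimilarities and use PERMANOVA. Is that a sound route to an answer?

Apply sliding-window quality trimming before DADA2 filters your reads, and build the dissimilarities from that version of the data. Particular fungi produce ITS2 reads whose quality plunges midway, and the routine workflow can throw out nearly all of them. Two vineyards with different dominant genera could then look alike. Neither rarefaction nor PERMANOVA can restore a missing genus, and a looser maxEE still leaves ends too noisy to merge.

Start by cutting away primers and read-through. Check each vineyard's R1 and R2 profiles for steep falls or expanding quartiles, remembering that uncommon taxa can be affected invisibly.

Whatever the plots show, give every library the same paired-end Trimmomatic treatment, SLIDINGWINDOW:5:20. This removes the rest of a read once average quality across five bases dips below 20. Take pairs with two surviving mates into filterAndTrim, using truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Train the error model on the filtered reads before denoising and merging. Avoid tools that demand equal read lengths.

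Follow each sample from raw to merged counts and look into any that lose far more than the rest. Also produce a table without the window step. For each genus within each vineyard, take log2(trimmed relative abundance / untrimmed relative abundance), keeping new detections in their own list. Consult the counts, because a proportion can fall merely through another genus returning.

Should long amplicons go missing, check whether R1 plus R2 still reaches the amplicon length plus 12 bases. Lighter trimming, concatenation and using R1 alone are your alternatives.

The reason for the collapse, its reach across fungi and platforms, and the ideal settings remain uncertain. Verify the table against your isolates and sequence a mock made from them. Equal DNA masses will not give exactly equal reads, owing to genome size and ITS copy differences.

Now calculate Bray–Curtis on relative abundances, test management with adonis2 and check dispersion with betadisper. Report whether trimming changes the conclusion.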